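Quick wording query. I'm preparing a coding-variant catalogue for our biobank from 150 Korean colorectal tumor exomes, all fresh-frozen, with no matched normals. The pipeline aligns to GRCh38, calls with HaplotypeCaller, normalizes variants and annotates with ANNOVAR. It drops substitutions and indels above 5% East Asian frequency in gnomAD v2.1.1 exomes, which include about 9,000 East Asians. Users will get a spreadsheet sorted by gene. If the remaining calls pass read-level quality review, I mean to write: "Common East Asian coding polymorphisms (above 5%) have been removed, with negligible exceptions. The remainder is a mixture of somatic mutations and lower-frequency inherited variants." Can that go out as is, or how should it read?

Fresh-frozen tissue spares you formalin damage, and the normal cells mixed into each tumor contribute inherited variants that your second sentence already acknowledges. HaplotypeCaller brings a diploid assumption and will miss some low-fraction somatic mutations, but you make no claim of completeness. The gnomAD sample is also adequate: 9,000 East Asians estimate a 5% frequency closely, and alleles commoner in Koreans don't contradict a statement about East Asians.

However, gnomAD v2.1.1 also carries its genome build. It was called on GRCh37, so the table ANNOVAR uses with GRCh38 is a liftover. Most coding sites transfer correctly, but some regions were rebuilt, and at some positions the reference base changed. Where reference and alternate alleles swapped, your pipeline calls the old reference allele as a variant, and the table may have no matching record. A frequency filter ordinarily keeps that blank, however common the allele. Normalization reconciles different spellings of an indel, but it cannot supply a missing record.

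Read-level review would pass these calls because the alleles are really there. They would probably be a small share of distinct variants, yet each could appear in dozens of patients. In a spreadsheet sorted by gene, with no normals to expose them, they could look like recurrently mutated cancer genes, especially to users told that common polymorphisms are gone. Simply dropping recurrent calls would cost you true KRAS hotspots.

I think some common variants probably survive, though I can't say how many. Before release, refilter against East Asian frequencies in GRCh38-native gnomAD v4 exomes and genomes. Then write: "Variants with East Asian frequency above 5% in gnomAD v4 were removed. The remainder includes somatic mutations, lower-frequency inherited variants and possibly common polymorphisms poorly represented in gnomAD."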